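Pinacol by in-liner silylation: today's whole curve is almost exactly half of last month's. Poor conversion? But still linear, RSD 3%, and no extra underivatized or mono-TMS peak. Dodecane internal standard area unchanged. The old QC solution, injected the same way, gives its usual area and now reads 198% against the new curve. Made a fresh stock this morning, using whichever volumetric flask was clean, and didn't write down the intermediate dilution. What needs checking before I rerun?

Check the new standards first, because they are almost certainly at half their intended concentration. The old QC gives its usual area through the same inlet reaction, so conversion is fine, and 198% is just what a half-strength curve would produce. Steady dodecane also argues against an injection or detector problem.

The likely causes, in order, are these:

1. A flask was twice the intended volume, such as 50 mL instead of 25 mL. Read the marking on the one you used, if it's still on the bench.
2. The intermediate dilution was off by two, through a halved aliquot or an extra dilution step. Check the pipette setting and compare with last month's scheme.
3. The weighing or material differed. Check the balance record and the bottle, since pinacol hexahydrate is only about 52% pinacol by mass and would give nearly the same result if weighed as anhydrous.

The quickest way to locate the error is to make one carefully recorded dilution directly from today's stock to the QC concentration, then inject it beside the old QC. If they agree, the stock is good and only the intermediate and calibrators need remaking. If it still gives half, the fault is in the stock, so confirm which form you have and weigh it again.

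If you'd rather not spend time tracing it, make a new stock and a separately weighed check solution, recording masses, flask sizes and aliquots as you go. They should agree with each other within about 5%, and the old QC should return to its usual acceptance range. If two independent preparations agree but it still reads double, examine how the old QC and last month's standards were made, especially if they shared a stock.

Leave the inlet conditions alone, and don't rescue today's curve with a factor of two, since the dilution is undocumented. Any samples calculated against it will read about double and should be requantified with the new calibration.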